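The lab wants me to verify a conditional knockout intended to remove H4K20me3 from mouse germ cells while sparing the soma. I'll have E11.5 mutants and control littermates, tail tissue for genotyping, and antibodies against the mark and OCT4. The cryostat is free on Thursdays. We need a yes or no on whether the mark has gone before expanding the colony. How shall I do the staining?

Success here would be an absence in one cell type, with its neighbours still positive. But any processing artefact that picks on that cell type would draw the same picture. Staining next door can't tell me whether the target would have been detected in the cells that matter.

Bright soma around empty mutant germ cells could therefore lead me to approve a line that hasn't removed the mark. If the littermates' germ cells looked empty too, I would have no way to judge the knockout at all.

Even normal E11.5 germ cells can appear to lack H4K20me3 in routinely fixed sections, although they really have a reduced amount. The epitope may become less available, but the cause isn't settled. Extra fixation preserves the signal, whereas citrate retrieval alone fails to in paraffin.

So I'll give the gonads three hours in ice-cold 4% paraformaldehyde, cryosection them, and mount both genotypes together. I'll wash the slides and post-fix for 30 minutes at 37 °C before blocking, skipping retrieval. Control germ cells must show pericentric signal before I score any mutant. I'll also make nuclear spreads from fresh gonads, keeping the genotypes separate, and say yes only if mutant germ cells lack the mark in both preparations.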